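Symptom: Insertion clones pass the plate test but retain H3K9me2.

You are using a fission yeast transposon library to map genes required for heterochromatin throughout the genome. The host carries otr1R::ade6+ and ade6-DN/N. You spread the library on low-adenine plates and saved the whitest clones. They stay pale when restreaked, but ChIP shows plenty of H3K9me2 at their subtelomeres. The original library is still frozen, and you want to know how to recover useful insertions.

Likely cause: The clones you wanted were probably pink and got left behind. The color of complete heterochromatin loss depends on the endogenous ade6 allele. Although clr4∆ is close to white with ade6-m210, it is clearly pink with ade6-DN/N. Whiter clones can have defects in Hsp90, Mas5 or RNA polymerase II transcription. Others cannot make pigment, as when misplaced heterochromatin silences ade5 in epe1∆ cells.

Remedy: Pick again, giving most care to the first two steps.

1. Verify the host's ade6 allele. Replate the library alongside the parent and a clr4∆ control with the same allele, for example for four days at 30 °C.
2. Collect pinks that match the control, leaving reds and near-whites. Save near-whites separately only if noncanonical regulators interest you. If the allele proves to be ade6-m210, collect faint pink to nearly white clones and expect poorer separation.
3. Restreak beside both controls. Demote clones that are very slow or temperature-sensitive on rich medium, as chaperone mutants are. Do not rank by growth without adenine, where those mutants outgrow clr4∆.
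4. Assay tlh or cenH transcripts by RT-qPCR. They rise strongly with general heterochromatin loss and stay largely silent in RNAi and chaperone mutants.
5. Confirm by H3K9me2 ChIP at native dg and tlh, normalized to act1. Look for background at both. RNAi mutants keep roughly a third to a half of the dg signal and retain the mark at tlh. Both classes lose it at the reporter, so that site cannot separate them.
6. For any white clone you keep, measure reporter RNA by RT-qPCR to learn whether it is desilenced at all.

Limits: The color evidence is qualitative and comes mostly from one group, with mixed results elsewhere. Check it with your controls, and again whenever the medium, allele or reporter site changes. The share of pinks that will be true hits is unknown.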